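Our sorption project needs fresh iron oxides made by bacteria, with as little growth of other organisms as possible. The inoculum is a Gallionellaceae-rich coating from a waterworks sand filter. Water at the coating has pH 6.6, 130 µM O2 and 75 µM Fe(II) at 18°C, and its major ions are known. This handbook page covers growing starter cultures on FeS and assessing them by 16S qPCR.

At 130 µM, this coating sees several times the oxygen found in a semisolid growth band. Liquid over flat FeS also misses, because oxide-laden cells drop onto an almost oxygen-free surface.

1. Copy the filter water's ions, pH and alkalinity, adding ammonium, phosphate, vitamins and trace metals, because generic medium tends to enrich less well.
2. Solidify 1–2 mL of 0.5% agarose medium in a 10 mL tube. At a 45° tilt, cast 0.5–0.8 mL of sterile FeS and medium (1:1, 1.3% agarose) to one side. Preserve a bare shelf, since this keeps settled cells off the FeS.
3. Overlay 4 mL of liquid under air, as oxygen dwindles downward.
4. Measure shelf O2 and Fe(II) in blanks across two weeks, varying plug size or depth to approach filter values. The design rests mainly on spring mats, so this check matters.
5. Incubate 10^-4 to 10^-6 dilutions at 18°C in darkness for 14 days. Dilution thins out competitors.
6. Harvest only the shelf to limit FeS carryover, and keep cultures with the highest ratio of Gallionellaceae to bacterial 16S copies.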